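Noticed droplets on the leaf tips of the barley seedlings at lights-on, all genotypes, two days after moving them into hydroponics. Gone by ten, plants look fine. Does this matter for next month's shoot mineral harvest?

No, that is guttation, and it is normal in barley seedlings. Overnight the roots keep taking up water while transpiration is low, so root pressure pushes a little sap out through pores at the leaf tips. The drops evaporate once the lights have been on for a while. Hydroponics encourages it because water is freely available and the air around the plants is humid.

The fluid does carry some minerals, but the amount lost from seedlings will be negligible against what the shoots accumulate over the next month. Seeing it in every genotype, on healthy plants, gives you no reason to change the setup, and there is no need to wipe it off.

At harvest, cut at a consistent time, a few hours after lights-on, so that the leaves are dry and fresh weights are comparable. Take the shoots at the same height, above anything the nutrient solution has touched, since splashes and salt crust around the base are much bigger sources of error. Rinse them briefly in deionised water, which also removes any dried guttation residue, then blot and dry them in paper bags at 65 to 70 °C to constant weight. If you are harvesting roots too, handle the shoots first so that you don't carry solution over on your gloves.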